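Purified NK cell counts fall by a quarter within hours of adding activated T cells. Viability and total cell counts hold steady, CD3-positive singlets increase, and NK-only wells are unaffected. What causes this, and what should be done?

Most likely the NK cells are still there but have left your CD3-negative gate. They can acquire T cell membrane, including CD3, within hours by trogocytosis, which fits the stable totals and viability. The other candidate is tight NK and T cell conjugates passing as singlets.

Plot CD56 against CD3 on all live cells in your existing files. Trogocytosis gives NK-sized events with normal CD56 and dim CD3. Conjugates have full T cell levels of CD3 and greater pulse width, and should decrease after pipetting in cold buffer with 2 to 5 mM EDTA.

Next time, label the NK cells with CellTrace Violet and the T cells with a different cytoplasmic dye. Count NK cells by their dye regardless of CD3, using counting beads, and treat events bright for both dyes as conjugates. Include a control mixed on ice just before staining.

If it remains unclear, imaging will distinguish CD3 patches from attached cells. I'd only pursue NK death if the dye-based count also falls.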